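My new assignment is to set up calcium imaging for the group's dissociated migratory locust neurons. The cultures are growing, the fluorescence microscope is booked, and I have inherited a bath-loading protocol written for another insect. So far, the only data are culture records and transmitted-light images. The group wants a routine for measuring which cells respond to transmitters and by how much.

The choice that matters most is the indicator. These neurons can rapidly compartmentalize and pump out AM dyes that serve well in other insects. If I simply copy the protocol, I could score responsive cells as silent.

My starting point will be Cal-520 AM at 8 µM for 90 minutes at 30 °C, following a 10-minute wash. Both steps use L15 with 10 mM HEPES at pH 7.3. Its track record is in larval antennal lobe cells cultured for a week or more, so other preparations need their own check.

For that check, I will watch a full-length session for bright specks and for fading in areas I have kept dark. I will also challenge separate dishes at the beginning and end with 5 µM calcimycin, an ionophore that raises calcium without receptors. Weak responses throughout would implicate the dye, while weakness only at the end would suggest poor retention.

I will count responders only after the loading passes, and every recording will close with calcimycin as its reference.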